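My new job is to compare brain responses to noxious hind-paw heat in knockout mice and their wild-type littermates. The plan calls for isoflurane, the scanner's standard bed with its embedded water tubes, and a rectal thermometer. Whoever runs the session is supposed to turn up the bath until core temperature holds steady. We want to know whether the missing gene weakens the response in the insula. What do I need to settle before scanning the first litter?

First I need to know what the belly is touching. On beds like ours, normal core temperature can coexist with contact at 45 °C or more above the tubes and a back around 35 °C. The rectal thermometer won't show it. Nobody has established whether this changes pain responses, but I don't want an uncontrolled heat source in a heat experiment.

If our bath must exceed about 38 °C, I'll test the bed. I'll calibrate thin fiber-optic probes in the bore, since they can underread there by several degrees. Then, in a few mice with steady rectal temperatures, I'll measure several belly contact points directly above the tubes.

If every point is within 2 °C of rectal, the bed stays. For intermediate values, I'll warm the surroundings, lower the bath and repeat. Any point at about 40 °C or higher rules it out. In that case, I'll put both genotypes on a grid in a chamber with separately heated floor and shell, with air at 36.0 °C and rectum, back and belly at 36.3 ± 0.5 °C.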